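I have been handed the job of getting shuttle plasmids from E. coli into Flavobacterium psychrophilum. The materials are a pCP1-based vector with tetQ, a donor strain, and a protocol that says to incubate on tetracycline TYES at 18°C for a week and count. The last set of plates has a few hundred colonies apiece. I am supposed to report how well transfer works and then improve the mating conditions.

What would I see if nothing had transferred? Possibly these very plates. This bacterium can throw up hundreds of false positives on tetracycline by days 6–7. They are recipients, so killing the donor more thoroughly won't help, and optimizing the count could mean optimizing background.

Selection comes first, then. I'll swap the tetQ reading frame for aac(6′)-aph(2″), leave the expression signals alone, and pour plates with 10 µg/mL gentamicin. I expect real colonies around day three or four.

That expectation rests on a single strain and medium, so I'll check it with a donor lacking the plasmid. It gets the same cell numbers, agar batch and time, and should give nothing. I'll look every day and pick while it is empty.

Next I'll restreak beside the parent and do plasmid preps, because stray donor DNA makes direct PCR unreliable. Only then will I report (colonies × fraction confirmed) / (fraction plated × total viable recipients).

If I'm stuck with tetQ, I'll titrate tetracycline against the control mating, at working density, for the whole week.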